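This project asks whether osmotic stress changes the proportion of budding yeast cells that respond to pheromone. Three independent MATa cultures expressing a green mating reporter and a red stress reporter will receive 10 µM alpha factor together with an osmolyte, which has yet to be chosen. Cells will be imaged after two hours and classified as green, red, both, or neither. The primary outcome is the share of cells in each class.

The osmolyte will be 0.75 M KCl, because 1 M sorbitol with this pheromone dose can kill roughly a third of cells, several times the loss expected with KCl. Classifying every cell would inflate the red class, since dead cells can fluoresce red and cease making reporter. Because mortality may vary by strain, we will measure it under combined treatment and in controls using 0.01% methylene blue, dividing blue cells by total cells. Class shares will include only cells judged alive independently of the reporters, and excluded fractions will be reported.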